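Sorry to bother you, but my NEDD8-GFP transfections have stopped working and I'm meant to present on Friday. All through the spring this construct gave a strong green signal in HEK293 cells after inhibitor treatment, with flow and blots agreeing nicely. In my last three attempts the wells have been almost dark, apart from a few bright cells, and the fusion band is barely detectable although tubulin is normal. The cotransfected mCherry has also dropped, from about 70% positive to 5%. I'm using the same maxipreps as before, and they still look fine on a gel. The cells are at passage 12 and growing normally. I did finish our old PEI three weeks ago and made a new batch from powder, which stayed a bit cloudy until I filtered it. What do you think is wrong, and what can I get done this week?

The new PEI is almost certainly the problem. The mCherry drop shows that delivery has failed, and the cloudiness suggests undissolved PEI that your filter then removed.

Today, borrow working PEI or a commercial reagent such as Lipofectamine, and transfect as soon as you have cells at 70 to 80% confluence. Transfecting by Tuesday lets you check mCherry on Wednesday, apply your usual inhibitor treatment and run flow by Thursday. Save lysates, but let the blot wait if time is tight.

Meanwhile, remake the PEI at 1 mg/mL. For linear 25 kDa PEI, stir it in water, add HCl to about pH 2 and wait until it is completely clear, which can take a few hours. Then bring it to pH 7 with NaOH, make up the volume, filter at 0.22 µm and freeze aliquots. Check the bottle too, since PEI MAX dissolves readily in water and may need a different dose.

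Test the new batch at 2, 3 and 4 µg PEI per µg of mCherry plasmid, beside the cloudy batch and the borrowed reagent. You'll know within 24 hours. If even the borrowed reagent fails, try fresh dilution medium and a colleague's cells and plasmid.

For Friday, your spring flow data and blots still stand. Present those, and add the repeat if it arrives in time.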